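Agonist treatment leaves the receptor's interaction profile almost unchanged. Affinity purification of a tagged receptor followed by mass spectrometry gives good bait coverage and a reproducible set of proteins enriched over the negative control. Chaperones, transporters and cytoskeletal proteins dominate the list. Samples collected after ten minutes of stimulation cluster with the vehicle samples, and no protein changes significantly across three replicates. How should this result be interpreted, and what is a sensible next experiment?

The most likely explanation is that the purification captures stable, abundant associations and loses the regulated ones. G proteins, kinases and arrestins often dissociate during solubilisation and washing, while chaperones suggest a substantial immature receptor pool that never sees agonist. The result therefore says little about whether interactions change in living cells.

First confirm that the tagged receptor reaches the surface and signals under the harvest conditions. Compare full agonist curves with untagged receptor at similar expression, since antagonist binding or one saturating dose can hide poor coupling. Then consider these causes in order:

- Contacts are lost after lysis. Crosslink intact cells with 0.5 to 1 mM DSP in amine-free buffer, quench with Tris, and solubilise in DDM with cholesteryl hemisuccinate, keeping agonist and phosphatase inhibitors present.
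- Intracellular receptor dilutes the response. A large Endo H-sensitive fraction supports this, and lower expression or surface-selective capture should help.
- Ten minutes misses the peak. Compare 1, 3, 10 and 30 minutes, blotting for a known partner such as beta-arrestin before spending more instrument time.
- The tag hinders coupling. A bulky C-terminal cassette can do this on some receptors, so if potency is reduced, test an N-terminal or smaller tag.

For the next proteomics experiment, I would use receptor-APEX2 labelling, which records neighbours within about a minute, before lysis. This fusion needs the same signalling check. Load with 500 µM biotin-phenol for 30 minutes, pulse with 1 mM hydrogen peroxide and quench immediately. Compare vehicle with an early and a late time point, using four replicates and plasma membrane and endosomal reference baits to distinguish recruitment from relocation. Crosslinked purification remains the better option if physical association is the question.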